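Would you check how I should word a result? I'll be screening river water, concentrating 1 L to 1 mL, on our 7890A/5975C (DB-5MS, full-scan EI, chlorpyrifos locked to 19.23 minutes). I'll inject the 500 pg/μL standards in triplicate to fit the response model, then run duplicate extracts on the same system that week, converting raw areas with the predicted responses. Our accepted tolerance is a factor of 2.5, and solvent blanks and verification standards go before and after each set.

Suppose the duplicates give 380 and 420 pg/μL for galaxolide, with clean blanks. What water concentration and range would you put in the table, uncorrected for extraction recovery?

The duplicates average 400 pg/μL, equivalent to 400 ng in the 1 mL extract and therefore 400 ng per litre of river water.

Raw areas depend on the instrument's tune, source and inlet, and retention locking does not standardize sensitivity. That would matter if the model were transferred to another machine. Here, calibration and samples share one system and one week, and the bracketing standards would reveal drift well before it approached a factor of 2.5.

Handling can also add galaxolide, a fragrance present in soaps, on skin and in indoor air. Solvent blanks do not test bottles, extraction materials or evaporation, so a procedural blank is the appropriate check. However, contamination would have to supply 240 of the 400 ng to push the true value to the lower limit. Careful handling would more plausibly contribute roughly a few to tens of nanograms, while 400 ng/L is credible for a river receiving wastewater.

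Finally, surfaces and evaporation can remove some of this hydrophobic, semivolatile compound. Those losses belong to extraction recovery, which the entry explicitly leaves uncorrected.

The table should read: “Galaxolide, approximately 400 ng/L (range 160–1,000 ng/L), semi-quantitative, uncorrected for extraction recovery.” A footnote should state that the value is the mean of two extracts quantified with a predicted response, and that the range is the accepted factor-of-2.5 tolerance, not a statistical confidence interval. The close duplicates do not narrow it, because both share the same predicted response.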